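Dear student,

A pharmacologist would naturally assume that removing nine tenths of a receptor removes most of its signal. With the constantly active receptor US28, about half remains, probably because a little receptor nearly saturates the machinery downstream. An output near its limit understates changes in whatever drives it. Keep that in mind for your labelling project.

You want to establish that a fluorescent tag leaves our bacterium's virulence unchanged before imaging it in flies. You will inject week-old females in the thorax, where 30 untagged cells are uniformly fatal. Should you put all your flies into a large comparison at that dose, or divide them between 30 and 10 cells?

Complete killing is another output at its limit. Bacterial vigour stands for receptor abundance, and death for the signal. Deletion mutants can look normal at 30 cells yet prove attenuated at 10, probably because the larger dose overwhelms flies regardless. I suspect that a costly tag could hide likewise, leaving you imaging an impaired strain.

Divide the flies, keeping over 50 per group. Confirm that the lower dose lets 5–10% survive the untagged strain, and plate both inocula to check that they match. Score for four days, then run a log-rank test at each dose. Detecting a badly disabled control cannot clear the tag, so accept it only if the strains also agree where some flies live.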